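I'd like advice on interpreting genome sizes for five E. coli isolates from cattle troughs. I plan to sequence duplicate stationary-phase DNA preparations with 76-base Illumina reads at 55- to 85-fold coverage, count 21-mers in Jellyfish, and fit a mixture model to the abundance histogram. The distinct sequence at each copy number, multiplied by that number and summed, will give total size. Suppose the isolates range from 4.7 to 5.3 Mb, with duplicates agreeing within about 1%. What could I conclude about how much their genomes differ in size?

We have a spread of 0.6 Mb against duplicate differences of about 0.05 Mb, so what matters is whether some reproducible bias differs between isolates.

Let's start with the choice of 21. A shorter k-mer makes more sequence look repeated, and isolates differ in repeat content, so we can't just assume the effect cancels. But a 1 kb element present five times contributes 1 kb times five if its copies look identical, and 5 kb times one if we can distinguish them. Changing k moves sequence between peaks while preserving the sum. There are also about four trillion possible 21-mers for five million positions, so chance matches are rare. Any remaining fitting effect should be far below 0.6 Mb.

Next, our ruler is each isolate's own single-copy depth. That takes care of differences in sequencing yield, and stationary phase largely removes the excess coverage near the replication origin. However, it also means that plasmids count as many times as they occur per chromosome, and duplicates will agree on that. A 5 kb plasmid at 20 copies adds 0.1 Mb. Explaining the whole spread would take about 120 copies, or a 100 kb plasmid at six. Plasmid multiplicity could well contribute and reorder close isolates, but it is less likely to explain the full range, which is ordinary for E. coli differing in prophages and genomic islands.

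We can conclude that the extremes really differ by about 0.6 Mb, or roughly 13%, in DNA per chromosome equivalent, plasmid copies included, while gaps of only 1 to 2% remain unresolved. Let's report the contribution of each peak too. Excess in the single-copy peak means additional distinct sequence, whereas any high-copy excess should be identified, and counted once if it is a plasmid, before we quote conventional genome lengths.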